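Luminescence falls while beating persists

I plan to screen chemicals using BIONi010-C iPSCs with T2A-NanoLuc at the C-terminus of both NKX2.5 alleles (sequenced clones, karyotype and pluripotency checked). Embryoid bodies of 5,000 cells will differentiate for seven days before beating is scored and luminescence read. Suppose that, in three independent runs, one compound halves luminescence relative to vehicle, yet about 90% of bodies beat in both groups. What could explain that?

I'll start with what each readout responds to. T2A releases roughly one NanoLuc for each NKX2.5 protein translated, so the light reflects how many cells express NKX2.5 and how strongly. Beating is a yes-or-no score that needs only one patch of working cardiomyocytes. A body could lose half its cardiac cells and still beat, so the two results are compatible.

Could tagging both alleles, or cloning, have weakened differentiation? T2A leaves a short tail on NKX2.5, and there is no untagged copy to compensate. But vehicle and treated bodies share that genotype, and 90% beating argues against a serious defect. The edit would have to sensitise the cells specifically to this compound, and I see no reason to expect that.

What would give the same result if cardiac differentiation were untouched? One possibility is slower growth or cell death, leaving smaller bodies with a normal cardiac fraction. I take that seriously, because halving the volume reduces the diameter by only about 20%, which is easily missed while scoring beating. The other is that residual compound inhibits NanoLuc or absorbs its blue light. That would repeat across runs, but enough must remain at the reading to remove half the signal. I think that is less likely, especially if the medium is replaced first.

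My likeliest reading is a real reduction in NKX2.5-expressing cells, or in expression per cell, with enough myocardium left to beat. I would treat the compound as a hit, compare body volume and viable cell content in parallel wells, and add it to vehicle lysate just before reading. If size and viability hold and the spiked lysate stays bright, it is partially inhibiting cardiac differentiation or NKX2.5 expression, which the beating score is too coarse to detect. If cell content also halves, general toxicity or growth inhibition explains it better.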